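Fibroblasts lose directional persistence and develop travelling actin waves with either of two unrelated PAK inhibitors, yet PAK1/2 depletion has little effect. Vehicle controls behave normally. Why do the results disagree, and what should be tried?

The likeliest explanation is that an inhibited kinase behaves differently from an absent one. Drug-bound PAK still binds Rac, PIX, GIT and Nck, and in fibroblasts it appears to accumulate as a scaffold, driving excess PI3K signalling and actin waves that can swamp directional cues. Unrelated inhibitors would share this on-target effect, whereas depletion removes the scaffold. The mechanism remains a model and results differ between labs, so check whether your inhibitors raise phospho-AKT relative to total AKT and induce cortactin rings.

Then compare vehicle, PAK inhibitor, 10 µM LY294002 and both, added an hour before tracking. Confirm that cells remain persistent in LY294002 alone, and that co-treatment suppresses PI3K signalling while PAK stays inhibited. Rescue means persistence can run without PAK catalysis under these conditions. A remaining defect supports a direct requirement.

Also treat the depleted cells with each inhibitor across a dose range. If depletion protects the cells, the phenotype needs the inhibited protein, and expressing kinase-dead PAK in depleted cells should reproduce it. If waves appear at lower doses than in controls, residual PAK is probably the target. An unchanged response points to another isoform or an off-target, provided the knockdown is thorough.

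The second possibility is that the knockdown leaves enough kinase activity, since 10 to 20% of normal PAK can be sufficient. PAK3 may also cover for the loss, as may PAK4 if your inhibitors reach group II. Blot for phospho-PAK1/2 (Ser144/141) and a substrate such as MEK1 phospho-Ser298, comparing depleted and drug-treated cells side by side. If phosphorylation survives depletion but not the drugs, deepen the knockdown or use CRISPR, paying particular attention to PAK2, which usually dominates in fibroblasts.

Third, cells have days to adapt to depletion but only minutes to adapt to a drug. Keep control cells in inhibitor for two or three days, refreshing it daily, and see whether the waves fade while phosphorylation stays low.

A shared off-target comes last, although it is more plausible if both compounds are ATP-competitive and used at high doses. The allosteric inhibitor NVS-PAK1-1 helps test this, but it favours PAK1 over PAK2 and cannot exclude the scaffold effect. IPA-3 blocks PAK recruitment and should prevent rings, though I would avoid relying on it, as it is redox-active.

If the results remain ambiguous, use acute degradation of degron-tagged PAK2 in a PAK1-null background, or test for off-targets with a validated inhibitor-resistant allele. Throughout, score the fraction of cells with waves as well as persistence, since waves give the quicker readout.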